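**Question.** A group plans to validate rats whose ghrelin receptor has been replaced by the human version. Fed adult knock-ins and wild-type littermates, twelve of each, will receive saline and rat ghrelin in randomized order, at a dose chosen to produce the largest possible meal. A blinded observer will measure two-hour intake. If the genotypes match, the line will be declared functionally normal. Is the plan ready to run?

**Model answer.** The comparison is made only where the output is greatest. Outputs often level off before the process driving them does, and on that plateau a substantial loss makes almost no visible difference.

Something similar occurs when interferon prompts cells to coat parasite-containing vacuoles with defence proteins. A kinase that reduces the coating can seem ineffective after heavy induction, possibly because its target is so plentiful, yet show its effect after slight induction.

Here ghrelin is the heavy stimulus, and meal size is the limited output. A less sensitive receptor might still produce a full meal, so any error would favour approving the line. That remains a suspicion for these rats, but it happens with humanized MC4R in mice, where intracerebroventricular α-MSH exposes a deficit at about 40 pmol and conceals it at about 200 pmol.

The plan therefore needs revision, because a large dose of even the host's own agonist cannot establish normal sensitivity. The mouse amounts will not transfer. Titrate rat ghrelin in wild-type littermates in three- to fivefold steps, then give both genotypes saline, the lowest dependable dose, and about five times that dose. Normalize to individual baselines and test whether the genotype difference depends on dose. A less sensitive receptor should fall behind at the low dose and close the gap at the high one.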